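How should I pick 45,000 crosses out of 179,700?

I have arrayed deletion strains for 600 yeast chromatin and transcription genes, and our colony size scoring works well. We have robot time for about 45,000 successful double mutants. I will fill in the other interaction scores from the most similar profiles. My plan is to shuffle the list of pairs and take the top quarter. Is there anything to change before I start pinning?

Shuffle the genes instead, take 78, and cross those against all the others and each other. This costs 78 × 522 + 78 × 77/2 = 43,719 crosses, leaving 1,281 for random test pairs among the other genes.

Once half or more goes unmeasured, this layout can impute better. The likely reason is that matching profiles requires overlap, which under your plan shrinks with coverage squared. Two genes would share about 600 × 0.25² ≈ 38 partners instead of 78.

Not every lab sees a benefit. Try both layouts by repeatedly masking a similar dense map, and check your eventual predictions against the untouched test pairs.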